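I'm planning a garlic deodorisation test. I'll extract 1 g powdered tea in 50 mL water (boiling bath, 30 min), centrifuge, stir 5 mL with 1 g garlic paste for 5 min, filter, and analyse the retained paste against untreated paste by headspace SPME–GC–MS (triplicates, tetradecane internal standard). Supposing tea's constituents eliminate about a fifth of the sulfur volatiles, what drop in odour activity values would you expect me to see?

Odour activity is concentration divided by a fixed threshold, so removing a fifth of each volatile would by itself lower the values by 20%. But your treated paste is also stirred in five times its weight of liquid and filtered, while the comparison paste is left alone. Could that washing rival the tea's effect?

I think it easily could. Allicin is appreciably water-soluble, as is its precursor alliin, and allicin breakdown supplies many of the sulfides you detect by GC. Most of the liquid leaves as filtrate, taking much of that pool with it, although hydrophobic sulfides will stay with the solids more. Tetradecane added for analysis cannot correct for this loss. As a rough illustration, if washing removed half and tea removed a fifth of the remainder, you would see a 60% drop.

Add paste processed identically with 5 mL water, and measure the tea's contribution against that. Against untreated paste, I would expect a drop well above 20%, quite possibly more than half, with much of it caused by washing.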